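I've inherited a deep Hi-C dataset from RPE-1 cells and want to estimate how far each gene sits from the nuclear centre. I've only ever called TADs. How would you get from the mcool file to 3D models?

I would build a population of diploid structures with IGM, the Alber lab's Integrative Genome Modeling package, and average each gene's radial position across them. A population suits bulk Hi-C because no single structure can satisfy contacts pooled from millions of cells.

Start by listing the resolutions with cooler ls, confirming the assembly and checking that trans contacts are present. Use 200 kb bins, coarsening a finer level if needed, then balance and mask poorly covered bins. RPE-1 is female and nearly diploid, but carries extra distal 10q attached to one X. Represent that explicitly, or mask the translocation contacts and treat both regions cautiously. Unphased data also blur the active and inactive X.

Next, convert the balanced counts to contact probabilities in IGM's hcs format, using alabtools and the authors' preprocessing procedure. Take care here, since the scaling controls compaction. Adapt the demo configuration to two copies of chromosomes 1 to 22 and X, inside a flattened ellipsoid, ideally measured from DAPI stacks. Add contacts in stages, lowering the probability threshold from 1 to about 0.01 for cis contacts and about 0.002 for trans. Rare trans contacts are so numerous that together they position the chromosomes, so stopping near 0.01 distorts radial positions. Test with 50 to 100 structures, then run 1,000, allowing days on a cluster.

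Assign each gene to the bin containing its transcription start site, and report the mean and spread over both copies and all structures. Normalise the radius so that the centre is 0 and the envelope is 1. Also calculate distance to the envelope, because a central gene in a flat nucleus can still be near the lamina.

Check that the models reproduce the input contacts, independent runs agree, and chromosome 19 lies further inside than 18. If radial profiles shift more between the last thresholds than between runs, they still depend on the cutoff. The best value is uncertain when ligation noise is present, so use public RPE-1 lamin DamID from the 4D Nucleome portal as an independent test.

Chrom3D is a good alternative if you want to combine your TADs with lamina data. If you only need a rough ranking, the compartment eigenvector from cooltools gives you a proxy in an afternoon.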